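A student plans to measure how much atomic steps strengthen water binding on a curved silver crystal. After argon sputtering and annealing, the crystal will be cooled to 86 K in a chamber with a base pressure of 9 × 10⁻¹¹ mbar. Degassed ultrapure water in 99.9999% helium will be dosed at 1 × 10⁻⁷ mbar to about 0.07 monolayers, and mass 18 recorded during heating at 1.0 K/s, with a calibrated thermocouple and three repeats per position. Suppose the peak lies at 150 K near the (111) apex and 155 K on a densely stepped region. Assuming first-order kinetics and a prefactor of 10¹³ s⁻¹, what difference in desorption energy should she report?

I would use Redhead's relation, which was developed for gases chemisorbed on metals and assumes independent molecules leaving with a fixed barrier and prefactor. Water on silver fits that picture imperfectly, because it forms hydrogen-bonded clusters even at 0.07 monolayers. The barrier therefore includes water–water bonding, and the peak can shift with coverage. Still, she is comparing the same low coverage under a stated first-order model, so this makes the result an effective desorption energy without invalidating the comparison. A shared prefactor wrong by a factor of ten would change the difference by only about 0.1 kJ/mol.

I also wonder whether background carbon monoxide could occupy the steps during cooling. That matters on platinum, where it binds strongly, but silver holds it only weakly. Even if the whole base pressure were carbon monoxide, it would arrive at only a few times 10⁻⁵ monolayers per second. With a rough binding energy of 20 kJ/mol, each molecule would stay for less than a second at 86 K, giving a coverage of order 10⁻⁵ monolayers or less. Competing with the water would take around a thousand times more. Somewhat stronger binding at steps would still not keep it there near 150 K, and the helium's impurities add a negligible partial pressure.

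That leaves the arithmetic, using E = RT[ln(νT/β) − 3.64], with ν = 10¹³ s⁻¹ and β = 1.0 K/s. The bracket is 31.30 at 150 K, giving 39.04 kJ/mol, and 31.34 at 155 K, giving 40.38 kJ/mol.

She should report that the effective desorption energy is about 1.3 kJ/mol, or 14 meV, higher on the stepped region than near the (111) apex, stating the coverage and assumed prefactor.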